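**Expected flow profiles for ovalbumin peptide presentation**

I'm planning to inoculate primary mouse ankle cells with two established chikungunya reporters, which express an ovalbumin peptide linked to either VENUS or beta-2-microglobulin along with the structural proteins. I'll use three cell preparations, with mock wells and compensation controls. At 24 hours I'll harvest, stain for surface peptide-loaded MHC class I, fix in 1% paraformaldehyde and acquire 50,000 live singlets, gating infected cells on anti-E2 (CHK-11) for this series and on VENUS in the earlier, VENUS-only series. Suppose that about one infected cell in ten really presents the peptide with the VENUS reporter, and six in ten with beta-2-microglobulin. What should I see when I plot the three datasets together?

The comparison depends first on whether the two infection gates select similar cells. VENUS reports expression inside the cell, whereas CHK-11 detects surface E2, potentially including virions attached to uninfected neighbours. However, VENUS and E2 are expressed together, and by 24 hours productively infected cells should generally be bright for both. Disagreement should mostly involve dim, recently infected or virion-coated cells. Even if a fifth of the E2 gate were non-presenting bystanders, 10% and 60% would become only 8% and 48%. The new VENUS samples carry both markers, so the two gates can be compared directly in the same tubes.

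Harvesting, staining and fixation could also alter the signals. Harsh proteolytic detachment can reduce surface epitopes, but brief, consistent harvesting should leave enough to gate and would affect both reporters alike. Anti-E2 binds a different molecule from the peptide-MHC antibody, so appreciable competition is unlikely. Paraformaldehyde is added after staining and cannot prevent that binding, while at 1% it preserves ample VENUS fluorescence. Spillover from bright VENUS is handled by the compensation controls.

Finally, peptide-linked beta-2-microglobulin released into the medium could load MHC class I on neighbouring cells. It would be greatly diluted, and uninfected recipients would mostly fall outside the E2 gate. It also cannot reach the VENUS cultures in separate wells, so it is unlikely to change the comparison.

The combined plot should show the two VENUS datasets close together at about 10% peptide-MHC positive, whether gated on VENUS or E2, and the beta-2-microglobulin dataset at about 60%, with some scatter among preparations. The VENUS histograms should largely overlap mock with a small positive tail, while the beta-2-microglobulin histogram should show a majority shifted above the threshold. The roughly sixfold difference should survive the change of gate.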